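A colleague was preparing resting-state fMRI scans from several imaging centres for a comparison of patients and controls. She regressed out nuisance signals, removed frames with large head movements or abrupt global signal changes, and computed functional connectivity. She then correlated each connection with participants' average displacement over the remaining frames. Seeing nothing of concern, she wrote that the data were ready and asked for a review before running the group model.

The sign-off is premature, because her average leaves out the worst movements and does not measure how much data anyone lost. Frames removed for signal jumps go uncounted too. A heavily scrubbed participant can therefore show ordinary motion while having noisy or biased connectivity. She should extend her check, known as QC-FC, to data loss.

1. Tabulate three measures per participant: mean framewise displacement over retained frames, number of scrubbed frames, and proportion retained. With equal scan lengths, the last two give the same test. Reasonable initial scrubbing thresholds are 0.5 mm or a global signal change of three standard deviations.

2. Compute connectivity among 1,000 random grey matter voxels, using the same voxels for everyone. Correlate every connection with each measure across participants. Do this within centres, whose differences could confound pooled correlations.

3. Shuffle each measure across participants repeatedly and recompute the correlations to obtain a null distribution. The area shared by the observed and null densities should exceed 95% for all three measures.

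4. If any fails, reconsider the denoising and inspect each person's connectivity distribution, which should peak near zero with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures and extreme outliers. Using the sample's quartiles and interquartile range (IQR), extremes lie below Q1 − 3 × IQR for proportion retained or above Q3 + 3 × IQR for motion.

5. Repeat all three tests. If a failure persists, consider dropping the lowest-retention participants one at a time until all pass. If that takes many exclusions, change the denoising instead.

6. Fix these decisions before comparing groups, and report every overlap before and after exclusions.

The 95% cutoff is a convention with limited evidence behind it, and exclusions chosen to reach it cannot independently validate the data. A pass indicates little widespread linear association with these measures, although individual connections may still be affected.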